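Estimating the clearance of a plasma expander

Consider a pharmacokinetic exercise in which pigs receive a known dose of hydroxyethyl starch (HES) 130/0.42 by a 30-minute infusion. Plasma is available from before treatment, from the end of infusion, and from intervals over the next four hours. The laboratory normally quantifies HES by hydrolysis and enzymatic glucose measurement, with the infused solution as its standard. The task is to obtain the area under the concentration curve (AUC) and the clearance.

Clearance equals dose divided by total AUC, so concentrations that read low inflate it. Enzymatic concentrations read low here because the assay detects only unsubstituted glucose, while the degree of substitution (DS) of circulating HES rises above that of the standard.

The timing is crucial. Cleavage and elimination proceed throughout infusion, and most of the rise is complete when the first post-infusion sample is taken. A total-glucose assay can be expected to read about 15–30% higher from that sample through four hours. Dropping late points or anchoring the curve to its peak therefore leaves the error in place.

The analysis proceeds as follows.

1. Digest plasma in hot alkali, precipitate HES with ethanol, hydrolyze it in acid, and neutralize. Treat infusate standards alike.
2. Assay each hydrolysate enzymatically for unsubstituted glucose (U) and with o-toluidine for total glucose (T). The infusate's U/T should be near 0.58.
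3. Verify that both assays give the same HES concentration for ice-cold blank plasma spiked with infusate and processed immediately. The end-of-infusion sample cannot serve this purpose.
4. Adopt the o-toluidine concentration at every time, including the peak.
5. Calculate DS = 1 − U/T. The ratio of o-toluidine to enzymatic concentration is (1 − DS₀)/(1 − DS), where DS₀ belongs to the infusate. For each dose, test the initial shift separately from subsequent drift.
6. Integrate the adopted concentrations from the start of infusion by the trapezoidal rule. Add the last concentration divided by the terminal rate constant, and divide the dose by this total. State the extrapolated share, since four hours may define the tail poorly.

The quoted range has a narrow basis in one product and species and is no substitute for paired measurements. Because DS is derived from the same two assays, it does not independently confirm their discrepancy.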